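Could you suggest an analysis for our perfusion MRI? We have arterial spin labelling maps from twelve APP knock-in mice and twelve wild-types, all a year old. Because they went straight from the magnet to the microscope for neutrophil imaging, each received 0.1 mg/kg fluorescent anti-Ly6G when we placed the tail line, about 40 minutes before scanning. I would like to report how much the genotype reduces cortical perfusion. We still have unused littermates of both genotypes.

Comparing those maps directly will probably understate the reduction. Even a small, non-depleting dose of anti-Ly6G can boost brain perfusion in amyloid mice. The likely explanation is weaker adhesion of neutrophils that would otherwise block narrowed capillaries. Wild-types have few such blockages, so the same injection helps mainly one group. Any change is in the flow itself, so MRI is as vulnerable as microscopy.

The low-dose evidence is narrow, and laboratories have not all seen the same thing, so use your spare animals to test it.

1. Scan age-matched mice of both genotypes before any antibody, with your original anaesthesia and settings. This matters most, because it gives the deficit you should report.
2. Without moving them, inject your usual dose and follow the same cortical regions through and beyond 40 minutes. Give vehicle or isotype to other mice of each genotype to track drift.
3. Test the genotype-by-treatment interaction. Estimate the drift-adjusted fractional rise at 40 minutes, calling it a in knock-ins and w in wild-types.
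4. Calculate d, one minus the ratio of knock-in to wild-type perfusion, from your existing maps. The untreated deficit is approximately 1 − (1 − d)(1 + w)/(1 + a). Purely as arithmetic, d = 0.12, a = 0.10 and w = 0 would give 20%.
5. Propagate the uncertainty in all three terms, for example by bootstrapping over mice, and see whether the answer agrees with step 1.
6. For future microscopy, first count stalls as stationary dark gaps in dyed plasma, and add the antibody at the end to identify cells. Stalls may be fewer and shorter afterwards, even if some neutrophils remain visibly trapped.

If you cannot get scanner time, present your result as the deficit after anti-Ly6G and say that the untreated deficit is probably larger. Do not import a published correction or scale one down from a higher dose.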